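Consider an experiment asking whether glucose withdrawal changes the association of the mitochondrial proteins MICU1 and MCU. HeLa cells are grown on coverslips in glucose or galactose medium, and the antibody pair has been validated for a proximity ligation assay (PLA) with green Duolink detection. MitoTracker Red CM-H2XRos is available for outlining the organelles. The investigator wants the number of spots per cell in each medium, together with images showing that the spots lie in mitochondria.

Seed two parallel sets of coverslips for each medium, because loading MitoTracker Red CM-H2XRos before fixation can reduce the number of PLA spots. Count spots only on the dye-free set. Load the other set while alive, process both together, and use the stained cells to show localization and measure mitochondrial content. Staining everything equally may not cancel the loss, since uptake depends on membrane potential, which may differ between media. The evidence is limited and supplies no correction factor, but comparing identically imaged stained and unstained coverslips will reveal any loss in your cells.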